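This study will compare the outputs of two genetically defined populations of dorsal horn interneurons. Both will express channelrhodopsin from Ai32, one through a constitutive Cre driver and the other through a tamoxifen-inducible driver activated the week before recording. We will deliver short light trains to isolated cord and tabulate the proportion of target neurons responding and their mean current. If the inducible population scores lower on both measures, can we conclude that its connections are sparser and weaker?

That comparison alone will not support the conclusion, because poorer presynaptic firing could lower both measures. Nos1-CreER;Ai32 neurons give tiny, subthreshold light responses one week after tamoxifen and much larger currents at three. We will treat this as a risk for our inducible driver.

The constitutive line also needs validation. Nts-Cre and Bhlhe22-Cre interneurons often fail at 2 Hz in unsliced cord at 1.3 mW/mm², whereas calretinin and parvalbumin interneurons follow 10 Hz in slices with 16 mW light. The cause of that difference is unknown, so neither outcome will be assumed. The plan is amended as follows.

1. Recording will begin about three weeks after induction, with the two lines matched for age.

2. Labelled cells from each population will be tested in the mapping preparation under the mapping light. Each will receive ten 5 ms pulses at each of 0.1, 2 and 10 Hz. Spike success will be the number of pulses evoking a spike divided by ten.

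3. Photocurrent will then be measured at −70 mV during a 500 ms step. It will be reported for each line, since induced currents can remain smaller even after the wait.

4. Tiny currents without spikes will prompt later testing or stronger light. Where currents are large but firing is poor, we will not rely on further waiting. Where only higher rates fail, those rates will be excluded.

5. The primary map will use ten 5 ms pulses at 0.1 Hz. Responses with short, invariant latencies will be classed as monosynaptic after confirmation in tetrodotoxin plus 4-aminopyridine.

6. Clear opsin-dependent responses will count as functional input at any interval after induction. Absent responses and amplitudes will enter the comparison only for conditions in which both populations fire reliably.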